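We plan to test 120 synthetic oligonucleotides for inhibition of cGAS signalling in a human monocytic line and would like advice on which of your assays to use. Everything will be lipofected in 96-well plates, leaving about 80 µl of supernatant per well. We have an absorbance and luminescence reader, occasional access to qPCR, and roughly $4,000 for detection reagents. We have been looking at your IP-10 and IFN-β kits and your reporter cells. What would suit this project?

We'd screen with THP-1 interferon reporter cells expressing secreted luciferase, then confirm hits by IP-10 ELISA. The reporter needs only 10 to 20 µl, and triplicates fit on about six plates. Get a quote including substrate, but this should leave money for confirmation.

Stimulate with lipofected dsDNA at a submaximal dose, titrating around 1 µg/ml, and read at 18 to 24 hours. Include a control oligo, a cGAS inhibitor such as G140, and a viability assay. Keep total nucleic acid and lipid constant, since oligos can compete for delivery.

Counterscreen hits against cGAMP to exclude downstream effects. If you must keep your own line, screen by IP-10, which is abundant enough for diluted samples. Save IFN-β ELISA and qPCR for the best hits, and freeze leftover supernatant.

Lipofected G-rich oligos can shut down THP-1 translation, cutting IFN-β and possibly luciferase while sparing IP-10, so normal IP-10 doesn't prove healthy cells. If IFN-β protein falls but its mRNA doesn't, check translation by puromycin incorporation.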